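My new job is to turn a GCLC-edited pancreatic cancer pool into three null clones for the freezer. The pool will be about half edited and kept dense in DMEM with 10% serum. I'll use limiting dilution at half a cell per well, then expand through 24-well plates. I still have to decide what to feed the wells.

Dilution will take each deficient cell away from neighbours that can make what it lacks. A mixed culture can conceal a dependence, and once the cells are separated, everything rests on the medium. If I choose that medium from what ought to kill them, I may be guarding against the wrong death.

Wild-type cells partly rescue GCLC knockouts, so a healthy pool will tell me little. My instinct is to block ferroptosis, since GPX4 needs glutathione. If that instinct is wrong, I'll spend a month expanding clones that still have the enzyme.

In fact these knockouts can die largely by apoptosis, with no rescue by vitamin E or N-acetylcysteine. GPX4 possibly carries on with other thiols. Nor can I count on glutathione ethyl ester, which can fail to restore the pool even at 3 mM.

So each 50 mL of medium gets 46 mg of reduced glutathione, freshly dissolved, and 91 µL of 55 mM β-mercaptoethanol, giving 3 mM and 100 µM. Both stay in from dilution through routine culture, because glutathione by itself can give four good days and almost no colonies. I'll keep the stragglers, and confirm by sequencing and immunoblot.

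Since other labs' experience is mixed, I'll also deprive one clone for 96 hours, comparing 10 µM vitamin E with 20 µM Q-VD-OPh. If it dies by apoptosis, only the caspase inhibitor should help, and only partly.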